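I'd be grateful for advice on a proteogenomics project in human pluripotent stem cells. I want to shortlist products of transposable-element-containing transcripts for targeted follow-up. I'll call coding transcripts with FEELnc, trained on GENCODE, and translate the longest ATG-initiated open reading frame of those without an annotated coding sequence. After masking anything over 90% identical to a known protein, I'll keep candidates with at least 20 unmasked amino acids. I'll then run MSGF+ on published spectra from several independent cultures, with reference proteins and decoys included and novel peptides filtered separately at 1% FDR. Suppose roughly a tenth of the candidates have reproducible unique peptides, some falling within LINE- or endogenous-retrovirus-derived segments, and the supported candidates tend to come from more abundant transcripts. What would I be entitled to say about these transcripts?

A transcript leaving the nucleus meets ribosomes that scan from its cap and start at a favorable codon, regardless of which reading frame is longest. Some candidates will therefore be translated from a shorter or non-ATG frame absent from the database. Could this make the results misleading? A wrongly predicted protein generally attracts no convincing spectra, and the extra chance matches are addressed by decoys and the separate novel-peptide FDR. Even frequent misprediction would mainly lose true products, leaving the reproducible matches intact.

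Once made, a product may be degraded within minutes or persist for hours. To be seen, it must be present at harvest, survive extraction, yield suitable peptides and compete with abundant proteins in the instrument. Lysis and digestion can lose it, but are very unlikely to create its particular sequence. The association with transcript abundance is thus expected of real translation under limited sensitivity. Misassigned spectra from modified ordinary proteins could recur across cultures and account for individual hits, but hardly most of a set obtained with masking, reference competition and separate filtering.

Finally, a peptide carries no record of its locus. Related LINE or retroviral copies may encode the same sequence, even if it is unique in the search database. Masking removes close relatives of known proteins, and diverged copies often yield distinguishing peptides, so this mainly qualifies individual assignments within young families. It does not undermine their origin in transposable elements.

The defensible statement is that roughly a tenth of the candidates have reproducible peptide evidence of translation in human pluripotent stem cells, including some within LINE- or endogenous-retrovirus-derived sequence. That is a sound shortlist. The fraction probably understates translation, unsupported candidates cannot be called noncoding, and neither function nor full-length structure is established. Follow-up should use targeted mass spectrometry with labeled synthetic standards, favoring peptides that map to a single genomic locus.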